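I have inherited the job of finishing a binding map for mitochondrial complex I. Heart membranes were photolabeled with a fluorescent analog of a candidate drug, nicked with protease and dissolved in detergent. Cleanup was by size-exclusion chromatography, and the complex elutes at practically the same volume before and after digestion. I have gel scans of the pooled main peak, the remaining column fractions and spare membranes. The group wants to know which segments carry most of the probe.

Can I trust that pool to contain the whole complex? The column responds to radius, which goes roughly as the cube root of mass. Losing a tenth of the mass would change the radius by only 3 or 4%, and I would hardly notice. A cut domain released in detergent would elute later, among smaller labeled proteins, just as it would lag near the top of a sucrose gradient. It might take much of the fluorescence with it. The precedent is slight, so I need to look before assuming either way.

I'll make three comparable runs, using undigested material and digests labeled with and without excess parent drug. Every fraction from the void onward goes on a gel, along with any pellet from the clearing spin. I'll image fluorescence and then stain, since a blot would miss pieces lacking the epitope.

My priority is mass spectrometry of all competable bands, including the late ones. Mitochondria may contain other binders of this drug, so competition does not prove that a band is mine, and late elution does not rule it out.

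I also want a lane that never saw the column after digestion. I'll label purified complex, nick it and load it whole. Fluorescent bands there that the pool lacks would suggest release, although purified material could react or cut differently.

For labeling per mass, I'll take fluorescence over stain and subtract the competed ratio, wherever each fragment elutes. For the group's question, I need loading-corrected competable fluorescence summed over the run for each verified fragment, divided by their total. I'll check that total against undigested complex. If released segments account for a fraction f, the old pool shares get multiplied by (1 − f). Until then, those scans describe the pool only.

Then I can lay out the map, merging precursors with products and using dark overlapping fragments to tighten it. Gel-based ends stay provisional. I won't claim affinities or count sites, since brightness depends on crosslinking yield and separate segments may meet at one pocket.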